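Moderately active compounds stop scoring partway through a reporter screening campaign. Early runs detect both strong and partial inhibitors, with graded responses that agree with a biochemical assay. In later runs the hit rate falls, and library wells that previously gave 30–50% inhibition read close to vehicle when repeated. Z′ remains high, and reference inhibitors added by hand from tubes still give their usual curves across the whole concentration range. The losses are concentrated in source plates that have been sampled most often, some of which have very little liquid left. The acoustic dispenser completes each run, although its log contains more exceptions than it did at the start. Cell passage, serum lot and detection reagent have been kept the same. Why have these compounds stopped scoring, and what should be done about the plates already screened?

The compounds are most likely no longer reaching the cells. Heavily sampled source wells have probably dropped below the acoustic dispenser's working volume, giving short or missed transfers. Partial inhibitors disappear first, while potent ones may still score at reduced doses. Hand-added controls bypass the dispenser, so their curves and Z′ cannot reveal this.

Repeated opening also lets DMSO absorb water, which can disrupt ejection, dilute stocks or precipitate compounds. Degradation is less likely.

Match the exception log and volume surveys to the lost hits. Then test a dozen of them three ways: old stock dispensed acoustically, old stock pipetted by hand through an intermediate dilution, and fresh stock dispensed acoustically. Rescue by hand confirms a transfer problem, whereas rescue only with fresh stock points to deterioration. If fresh stock also fails acoustically, check calibration and fluid settings with a fluorescein transfer.

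Treat negatives from flagged or low-volume wells as untested, and rescreen them from fresh source plates. Where logs cannot establish delivery, repeat whole plates back to the last verified run. Keep existing hits for confirmation, although their potency may be underestimated. Renormalising cannot recover a missing dose.

From now on, retire plates comfortably above dead volume, reseal promptly, flag failed transfers automatically, and dispense a partial-inhibition control acoustically on every plate.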